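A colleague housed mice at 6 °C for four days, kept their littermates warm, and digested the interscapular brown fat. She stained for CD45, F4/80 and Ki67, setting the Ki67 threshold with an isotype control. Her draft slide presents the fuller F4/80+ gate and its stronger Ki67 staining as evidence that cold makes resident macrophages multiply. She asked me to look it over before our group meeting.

Plots like these arise by pooling every leukocyte that binds the F4/80 antibody, including the monocyte-derived dendritic cells that expand during cold exposure. Dendritic cells are the likelier source of her Ki67, although the support is limited to single-cell transcripts. An isotype control cannot distinguish two truly stained populations.

I advised her to write "F4/80+ myeloid cells" and drop the claim about macrophage multiplication. Her repeat should remove monocytes and eosinophils, separate CD64+MerTK+ macrophages from the remaining CD11c+MHCII+ dendritic cells, and test whether two-hour EdU labelling increases within the macrophage gate.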